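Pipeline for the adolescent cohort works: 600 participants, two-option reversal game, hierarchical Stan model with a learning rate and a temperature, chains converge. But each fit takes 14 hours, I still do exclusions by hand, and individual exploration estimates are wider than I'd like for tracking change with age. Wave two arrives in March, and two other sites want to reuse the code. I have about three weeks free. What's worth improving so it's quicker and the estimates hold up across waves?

I'd spend the first week on scripted exclusions and speed. Put the rules in a configuration file, log the reason for each exclusion, and check against your manual decisions. In Stan, try non-centred participant effects, remove saved trial-level quantities, and parallelise over participants with reduce_sum. Four chains with 1,000 warmup and 1,000 sampling iterations are usually enough. Develop on 50 participants, then confirm the full posterior matches.

Use week two for reliability. Simulate at your real trial count and check recovery of both temperatures and plausible changes between waves. Wide individual intervals usually reflect limited trials or a trade-off with learning rate, so longer sampling won't help. Test a decaying trace of past choices too, fitting its decay because one-trial stickiness misses slow habits. Your model can read lingering choices of the old favourite after reversal as a higher temperature, so age changes in habit can masquerade as changes in exploration. Simulate changes in each alone, and report both interpretations if you can't tell them apart. If recovery is poor, append trials in March while keeping the original task intact.

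In week three, build a joint model across waves, with correlated participant effects and age inside the model, separating baseline age from elapsed time. This can estimate average development well even when individual change stays uncertain, whereas subtracting separate estimates compounds the noise. With two waves, practice is hard to separate from ageing unless retest intervals vary.

Keep two days for pinning package versions and having another site run a small simulated example, which will expose missing instructions before real data arrive.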